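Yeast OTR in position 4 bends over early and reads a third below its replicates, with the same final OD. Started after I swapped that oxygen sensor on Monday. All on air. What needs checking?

Check the seal around the new sensor first. With the same final OD and a fault dating from the swap, the yeast is probably fine. A leak lets oxygen in during the measuring phase, so the instrument underestimates uptake. Remove the sensor and look for a missing, pinched or doubled O-ring, since the old one easily stays behind. Reseat it, tighten any tubing you disturbed, and run the leak test.

Next, compare the outlet gas flow with a neighbouring position. A kinked line, loose inlet or wet filter can starve the flask of air, giving a real early bend while the culture still reaches the same OD later. Your existing curves help here. If position 4 carries on longer and ends with similar total oxygen consumption, it really was limited. If it finishes with the others and the total is a third short, the measurement is wrong.

The remaining suspect is the sensor itself. Confirm that it was recalibrated after the swap, that any protective film is off, and that its raw signal on air is steady and within specification. Even an unused electrochemical sensor can be weak or sluggish after long storage, so compare how quickly it recovers after each measuring phase. While you're in the software, check the fill volume for that position, because 15 mL entered for an actual 10 mL would read exactly a third low, although it wouldn't change the shape.

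If nothing turns up, exchange the sensor with one from a good position, recalibrate, and run one culture split between the flasks. If the fault follows the sensor, replace it. If it stays at position 4, replace the seals and filters, then have the valves checked. If it vanishes, reseating probably cured it.

Leave position 4 out of your OTR averages since Monday. Scaling it up won't work, because the shape is affected too.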